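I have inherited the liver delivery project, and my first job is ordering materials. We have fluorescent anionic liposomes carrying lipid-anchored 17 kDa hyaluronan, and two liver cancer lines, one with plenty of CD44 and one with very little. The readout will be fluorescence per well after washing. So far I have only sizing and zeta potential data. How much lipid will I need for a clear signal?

Bare liposomes bind cells by themselves, so a coating can subtract signal as well as add it. Charge won't tell me which. Densely end-grafted poly(L-glutamate) can cut association about tenfold, yet raise it about tenfold when adsorbed over polyarginine, though that evidence covers one ovarian line. My anchored hyaluronan may well increase uptake where CD44 is abundant. Before ordering extra, I'll run bare and coated particles in both lines below saturation, subtract autofluorescence and correct for brightness. Dividing the usual bare dose by each line's coated-to-bare ratio gives my provisional dose.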